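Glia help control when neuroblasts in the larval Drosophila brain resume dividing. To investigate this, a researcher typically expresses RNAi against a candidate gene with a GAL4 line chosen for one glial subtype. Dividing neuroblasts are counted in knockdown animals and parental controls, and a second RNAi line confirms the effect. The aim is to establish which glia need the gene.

That assignment requires counting the cells the driver reaches at the stage and in the region assayed. In the brain 24 hours after hatching, the "subperineurial" line moody-GAL4 labels most subperineurial glia but also nearly half of neuropil glia, so its phenotypes could arise in either or both. Additional RNAi lines share the driver and inherit the ambiguity. These proportions rest on limited evidence and should be checked in each stock.

Cross the driver to UAS-histone-RFP, match the experimental age, diet and temperature, and stain for Repo. Image entire hemispheres, treating the nerve cord separately. Ignoring RFP, classify each glial nucleus by morphology and position at the surface, among cell bodies or at the neuropil border. Expect about 100 per hemisphere at this age. A subtype's coverage is its labeled nuclei divided by its total nuclei. Specificity is the intended subtype's share of all labeled nuclei.

The conclusion should list every substantially labeled population. Narrow it only after separating those candidates with other verified drivers or GAL80. A claim about glia in general needs no such mapping.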